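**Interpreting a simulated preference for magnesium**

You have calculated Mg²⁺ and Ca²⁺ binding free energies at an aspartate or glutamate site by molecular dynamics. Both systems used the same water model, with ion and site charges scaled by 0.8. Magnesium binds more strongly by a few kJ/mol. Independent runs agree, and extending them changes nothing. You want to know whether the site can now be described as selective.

**Likely cause:** Ca²⁺ keeps more of its charge than Mg²⁺ when coordinated by oxygen. A shared factor of 0.8 can therefore underbind calcium and create a false magnesium preference of about 3 kJ/mol at one carboxylate. Longer runs only converge on the same error.

**Remedy:** Calibrate each ion separately before comparing them.

1. Simulate each with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺. Scale the partner's charges by the same factor and keep the box neutral.

2. Use well-tempered metadynamics on the ion–carboxyl carbon distance and the water coordination number, since dehydration is slow. Tune the switching radius to give six waters around bulk Mg²⁺ and seven around Ca²⁺.

3. Calculate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Pb and Pu are reweighted bound and unbound populations, and Vu is the accessible unbound volume. For charge z at low ionic strength I, log₁₀γ ≈ −0.52z²√I.

4. Vary the bound-state cutoff around 0.4 nm. That ion–carbon distance excludes solvent-shared pairs, which experiments may count.

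5. Adjust either factor if its result misses the experimental range, which is −7.3 to −3.4 kJ/mol for Mg²⁺ and −6.8 to −2.5 for Ca²⁺. Confirm ion–oxygen distances near 0.21 and 0.23 nm, respectively.

6. Rerun the protein with the calibrated parameters, biasing the distance to each carboxyl carbon along with hydration. Report its selectivity beside acetate's, and call it selective only if it clearly exceeds that baseline.

7. If the backbone is restrained, try another conformation, because site width can shift Mg²⁺ binding by a few kJ/mol.

**Limits:** The 0.85 value rests on limited acetate evidence and has not been validated against protein affinities. Recalibrate for other ligands, water models or ion parameters. Treat preferences of 1–2 kJ/mol as unresolved, and do not subtract a fixed bias per carboxylate.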